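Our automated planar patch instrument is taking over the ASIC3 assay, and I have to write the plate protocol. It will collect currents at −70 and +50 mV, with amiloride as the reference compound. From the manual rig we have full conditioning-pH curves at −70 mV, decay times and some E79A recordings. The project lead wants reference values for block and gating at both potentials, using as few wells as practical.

The usual economy is to run full curves at one voltage and check only decay at the other. That would falsely reassure me. Amiloride still slows decay at positive voltage, but its steady-state desensitization shift all but disappears as block weakens. My reference shift could be five times too large.

So every plate gets vehicle and drug curves at both potentials, with common internal solution and calcium. I will hold the assigned voltage throughout, go from pH 8 into 20 seconds of conditioning, and test at pH 6 without drug. A few wells will check longer conditioning. To resolve a shift near 0.1 units, I need 0.05–0.1 unit spacing around the midpoint, plus some acidic points.

I will fit 1/[1 + 10^(n(pH50 − pH))] with a free slope and report vehicle-minus-drug midpoints for each voltage. Block, decay and the pH 7 to pH 6 current ratio each get their own comparison.

E79A saves me no wells. It changes desensitization without drug, so its missing shift does not demonstrate binding outside the membrane field.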